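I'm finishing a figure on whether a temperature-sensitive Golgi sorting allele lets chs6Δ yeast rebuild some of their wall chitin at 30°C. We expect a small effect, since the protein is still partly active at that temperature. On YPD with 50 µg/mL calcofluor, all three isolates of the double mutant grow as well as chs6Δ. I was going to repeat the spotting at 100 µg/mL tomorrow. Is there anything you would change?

Stay near 50 µg/mL and move to synthetic complete agar buffered with 70 mM potassium phosphate, pH 7.0, adding the buffer before the dye to prevent precipitation. YPD can conceal modest restoration at your present dose, and at 100 µg/mL it can inhibit sorting mutants that have gained no chitin. Cells reportedly make more chitin on synthetic medium, which may expose your effect. Compare with chs6Δ and dye-free plates. Evidence is limited, so check that chs6Δ apl6Δ responds while chs6Δ apl1Δ is spared, and confirm your result by measuring chitin.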